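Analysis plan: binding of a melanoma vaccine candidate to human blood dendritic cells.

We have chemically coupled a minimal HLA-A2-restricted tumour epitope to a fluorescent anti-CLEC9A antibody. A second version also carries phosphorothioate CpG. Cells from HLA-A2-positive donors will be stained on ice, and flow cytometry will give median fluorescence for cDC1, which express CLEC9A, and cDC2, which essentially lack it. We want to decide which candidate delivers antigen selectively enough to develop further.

Selectivity will be assigned by competition. CLEC9A expression cannot settle it, because a coupled minimal epitope can itself attach to dendritic cells in the cold, and CpG provides a further route. The peptide evidence is largely qualitative and concerns one epitope in mice, so we will test whether it applies here.

1. Both subsets will receive cargo-free antibody, each candidate, and isotype conjugates with matching cargo loads. The loaded isotypes are essential, since a bare isotype cannot reveal cargo binding.

2. Every reagent will be titrated across 0.3–120 nM and used below saturation, provisionally at 30 nM.

3. Fifteen minutes before staining, separate aliquots will receive 100 µg/ml unlabelled anti-CLEC9A, 15 µM free unbiotinylated epitope, or 5 µM non-stimulatory phosphorothioate oligonucleotide. Further aliquots will receive combinations, because one route can hide another.

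4. The primary endpoint, calculated from medians for each donor and subset, will be the fraction blocked: (unblocked − blocked)/(unblocked − background). These fractions need not total one. We will attribute binding to the epitope if free peptide removes most of the isotype-peptide signal but only part of the targeted signal on cDC1. Staining of cDC2 and incomplete receptor blockade would support that reading. Loss of signal with the oligonucleotide competitor will implicate CpG.

5. If the epitope binds, we will rebuild with genetically fused full-length antigen, keeping a longer peptide as our second choice. A replacement will pass if receptor blockade abolishes its staining and its matched isotype remains near background. Any CpG-bearing version will be retested, since CpG can bring off-target binding back.

6. Uptake and T-cell priming will be compared with the matched isotype conjugate in a suitable humanised mouse model. We will make no claim about potency from staining, which predicts function unreliably.

Peptide competition will not identify the binding partner. Surface MHC class I will be reported only as an untested possibility.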